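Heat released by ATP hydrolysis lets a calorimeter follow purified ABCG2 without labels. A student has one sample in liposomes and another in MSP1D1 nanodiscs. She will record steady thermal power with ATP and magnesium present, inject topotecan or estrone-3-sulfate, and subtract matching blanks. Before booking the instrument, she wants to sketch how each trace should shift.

The magnitude of the power is P = |ΔH| × n × v, where ΔH is the molar reaction enthalpy in her buffer, n is moles of active transporter and v is turnover. If a fraction f cycles with drug bound, then approximately

v = (1 − f) × v_empty + f × v_loaded.

Subtracting the drug-free signal gives

ΔP = |ΔH| × n × f × (v_loaded − v_empty).

Nothing about being transported forces this difference to be positive. Liposomes have a slow empty cycle, so she should sketch more heat for both drugs. Nanodiscs accelerate the empty cycle until it overtakes the topotecan cycle, so that trace should show less heat. The smaller estrone-3-sulfate should still give more, which means the empty rate is no upper limit. Topotecan probably lags because hydrolysis requires a closing motion that compresses the drug cavity.

That mechanism is inferred, and the reversal has little replication. She should check it with a concentration series in independently reconstituted samples, comparing absolute turnover. A drop in heat alone cannot distinguish cargo from a blocker, which takes a transport assay.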